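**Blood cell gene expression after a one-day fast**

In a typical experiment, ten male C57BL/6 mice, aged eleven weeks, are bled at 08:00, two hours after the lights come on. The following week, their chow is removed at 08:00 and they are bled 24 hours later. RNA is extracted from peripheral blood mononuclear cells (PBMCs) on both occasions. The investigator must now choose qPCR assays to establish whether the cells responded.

Measure Srebf1, Insig1 and Scd1, and expect each to decrease, because falling insulin represses the SREBP-1 pathway. After normalization to reference genes, fasted-to-fed ratios should be below one across the group.

Avoid relying on the PPARα targets used for human PBMCs. In mice at 24 hours, Cpt1a and Slc25a20 show no clear induction and Plin2 falls, so a successful fast can appear to have failed.

The evidence is modest and varies among laboratories. Confirm the pattern in your own colony, using weight, glucose, insulin and β-hydroxybutyrate as independent checks of fasting.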